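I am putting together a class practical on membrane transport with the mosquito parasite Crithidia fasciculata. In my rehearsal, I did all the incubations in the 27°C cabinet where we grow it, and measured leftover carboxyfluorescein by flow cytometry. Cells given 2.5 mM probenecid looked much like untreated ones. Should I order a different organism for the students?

Try a warmer assay first. In its relative T. cruzi, inhibition that is faint at growth temperature becomes clear at 37°C, probably because controls expel dye faster.

Run 30 minutes of loading and 30 minutes of efflux at 37°C, alongside identical tubes at 27°C. Titrate probenecid around 7.5 mM, since your dose may also be too low. Divide treated by vehicle median fluorescence at each temperature, looking for ratios well above one.

These conditions may not transfer to Crithidia, which may tolerate heat poorly, so check viability and starting brightness before adopting them.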